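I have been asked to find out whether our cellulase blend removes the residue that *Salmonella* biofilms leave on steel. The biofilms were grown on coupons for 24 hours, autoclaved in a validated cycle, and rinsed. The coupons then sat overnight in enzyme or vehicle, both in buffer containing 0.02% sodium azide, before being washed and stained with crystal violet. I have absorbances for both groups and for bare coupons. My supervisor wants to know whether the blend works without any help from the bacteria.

My first thought is whether that azide concentration matters. It would if I were relying on it to shut down a living biofilm. Established *Salmonella* biofilms can need around 6% (w/v) for 2 hours, so a preservative dose can leave cells able to disperse themselves, making their response look like a direct attack on the matrix. In that case I would titrate azide against a luminescent reporter and check that dispersal returned after washout.

These coupons, however, were autoclaved before they met the enzyme. There is no metabolism left to suppress, and the azide only discourages contaminants overnight. The ordinary comparison will do.

I will subtract the bare-coupon blank from every reading and calculate percent remaining as 100 × enzyme absorbance / vehicle absorbance, showing the spread across independent coupons. Both groups were autoclaved and rinsed alike, so handling losses are accounted for. If the enzyme group retains clearly less stain, I will report that the blend removes autoclaved biofilm residue without a cellular response.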